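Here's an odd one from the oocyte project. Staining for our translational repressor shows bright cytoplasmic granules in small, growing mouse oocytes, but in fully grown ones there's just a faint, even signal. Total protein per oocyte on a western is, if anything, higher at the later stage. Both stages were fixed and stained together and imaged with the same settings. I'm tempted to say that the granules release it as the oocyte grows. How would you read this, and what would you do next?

Release is plausible, and P-body-like granules are known to disperse as mouse oocytes grow, but your staining doesn't yet show it. I'd separate three explanations.

The first is dilution, with or without active release. Growing from 20 to 80 µm increases volume 64-fold, so somewhat more protein per oocyte can mean a much lower concentration, perhaps too low to sustain granules. Divide your western signal by oocyte volume and compare that with mean staining intensity, including the granules, at each stage. If they fall similarly, the faintness needs no further explanation. Also reimage the large oocytes at higher sensitivity, including the cortex, since your shared settings could miss dim granules.

The second is that the antibody can't reach the protein. Staining together doesn't control for a larger cell, a thicker zona or an epitope buried in storage complexes. Suspect this if staining falls much more than concentration. Remove the zona with brief acid Tyrode's, fix in 2 to 4% PFA for 30 minutes, permeabilise in 0.5% Triton for 20 minutes and leave the primary on overnight. Compare an antibody against another epitope, and costain for DDX6 to see whether the granules themselves persist. Granules that stain for DDX6 could still hide your protein's epitope, so they wouldn't prove it has left. Ovary sections with citrate retrieval are a good fallback, with both stages exposed on one slide.

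The third is that the faint signal is only background, leaving the protein's location unknown. Knockout oocytes would be the best test. An isotype control is less conclusive, and RNAi may barely touch stored protein.

My first experiment would be to express a little monomeric GFP fusion from injected mRNA at both stages, holding the fully grown oocytes in about 2.5 µM milrinone. Image live, then fix and stain with your usual antibody and protocol, using a far-red secondary. If the antibody detects diffuse fusion but misses GFP granules, masking or poor access is hiding them, and your staining can't say whether the endogenous protein is there. A fusion that is granular early and diffuse later supports redistribution. Claiming release specifically would take following the original granule pool, for example by photoconversion in cultured follicles.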